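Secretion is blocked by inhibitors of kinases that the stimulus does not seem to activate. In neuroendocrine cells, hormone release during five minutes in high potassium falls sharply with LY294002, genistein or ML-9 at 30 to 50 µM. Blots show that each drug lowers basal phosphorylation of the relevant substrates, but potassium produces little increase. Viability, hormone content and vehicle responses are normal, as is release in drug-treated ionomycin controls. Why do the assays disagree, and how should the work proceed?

The drugs are probably all reducing voltage-gated calcium entry, a shared off-target risk at these doses. LY294002, for example, may inhibit L-type channels. Potassium needs voltage-gated channels, whereas ionomycin bypasses them. The blots show only that the drugs hit their kinases, so the assays don't conflict.

Measure potassium-evoked calcium with each drug, using Fluo-4 and 100 µM cadmium as a blocking control, or preferably record calcium currents. Immediate, reversible inhibition favours direct block, while slower onset suggests that basal kinase activity supports the channels. Test 5 µM nifedipine and 20 µM diltiazem separately to see whether L-type block alone reproduces the loss of secretion.

Then compare dose responses for calcium, secretion and phosphorylation, and try 100 nM wortmannin (confirming that phospho-Akt falls) plus the kinase-inactive analogues LY303511 and daidzein. Check ML-9 by MLCK knockdown.

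If calcium entry is normal, repeat with submaximal ionomycin, since a strong stimulus can mask a need for basal kinase activity in vesicle priming.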